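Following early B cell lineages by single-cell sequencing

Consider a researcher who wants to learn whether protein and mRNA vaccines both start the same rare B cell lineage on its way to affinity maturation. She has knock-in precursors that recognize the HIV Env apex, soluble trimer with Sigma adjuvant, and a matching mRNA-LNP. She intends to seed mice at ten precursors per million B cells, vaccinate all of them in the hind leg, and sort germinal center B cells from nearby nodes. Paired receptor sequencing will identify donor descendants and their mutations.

Sequencing can describe only those cells that were recruited, and her most consequential choice is where to inject the protein. From muscle, this formulation may recruit almost no rare precursors, although an equal dose in the peritoneal cavity can prime them in the spleen. Her uniform design could therefore fill the protein libraries with host receptors and make a functional immunogen seem inert. Deeper sequencing would not repair that. She should proceed as follows.

First, transfer the cells and verify their frequency in the spleens of spare recipients. Immunize 24 hours after transfer.

Second, dilute 10 μg of trimer in 100 μL of PBS, add 100 μL of Sigma adjuvant, and mix for at least 25 minutes. Deliver all 200 μL intraperitoneally, using a 26–27G needle at about 30° in the lower right abdomen.

Third, give the mRNA group 10 μg in 100 μL total into the thigh muscles, observing approved volume limits. For a same-route comparison, add a third group receiving intramuscular protein.

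Fourth, take spleens from intraperitoneally injected mice and inguinal nodes from the others. Use day 8 for early protein priming, day 13 to compare formats, and day 42 for persistence.

Fifth, sort and sequence germinal center B cells, checking specificity with antigen and epitope-knockout probes. Calculate the donor percentage from cells that have not been enriched for donor markers or antigen binding.

Finally, before believing an empty result, measure epitope-specific serum IgG and run an intraperitoneal positive control at about 100 precursors per million. Abundant host germinal centers do not show that the apex arrived intact.

Differences between the main groups reflect route, tissue, effective dose, and membrane anchoring together. Even intraperitoneal protein may perform poorly with low-affinity precursors or at one per million. The route effect rests on narrow mouse evidence, its mechanism is unproven, and it does not predict failure in primates. New formulations warrant a pilot by both routes.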